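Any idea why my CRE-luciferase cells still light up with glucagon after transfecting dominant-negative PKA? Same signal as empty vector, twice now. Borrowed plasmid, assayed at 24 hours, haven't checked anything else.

Most likely too few cells took up the plasmid. If this is a stable reporter line, every cell makes luciferase but only the transfected ones are inhibited, so modest efficiency can hide a construct that works perfectly. Check with a GFP plasmid. If well under about 70% of cells are green, optimize delivery or sort them. Alternatively, cotransfect CRE-luciferase with a three- to fivefold excess of the dominant negative into parental cells, adding glucagon receptor if needed, so the signal comes from cells that received both.

Next I'd suspect the plasmid or its expression. Send it for whole-plasmid sequencing to confirm the insert, mutations and promoter, and blot for the protein or its tag. The usual construct is an RIα subunit that cannot bind cAMP properly, and some older versions use a metallothionein promoter that needs zinc for good expression. Waiting 48 hours also helps, since the mutant must accumulate and capture the catalytic subunits.

You may also be saturating the reporter, so that a little remaining PKA gives a full signal. Run glucagon from about 1 pM to 100 nM for four to six hours, without IBMX, and look for a rightward shift as well as a lower maximum. A phospho-PKA substrate blot after 15 minutes of glucagon is a useful separate check, since a working construct may reduce phosphorylation while leaving maximal luciferase unchanged.

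While the sequencing is out, set up one plate comparing empty vector and dominant negative, each spiked with about 10% GFP plasmid. At 48 hours, check fluorescence and treat with vehicle, the glucagon series or submaximal forskolin, around 1 µM. Include a PKI expression plasmid if you can get one, as it is both a good positive control and your best replacement.

Few green cells means delivery is the problem. If PKI works and the borrowed construct doesn't, switch to PKI. Only if the forskolin response is blocked while a similarly sized glucagon response survives would I pursue a PKA-independent route, such as calcium signaling.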